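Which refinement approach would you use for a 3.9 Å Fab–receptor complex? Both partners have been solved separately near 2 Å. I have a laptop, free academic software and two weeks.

I'd use REFMAC with ProSMART restraints from the 2 Å structures, which supply the detail your data lack.

1. Place the receptor and the Fab variable and constant modules separately in Phaser, since the elbow angle varies.
2. Refine each domain as a rigid body.
3. Run 40 cycles with ProSMART, then 20 with jelly body (sigma 0.01) instead, to relax the model into your data. Use automatic weighting and any NCS, keeping B factors tightly restrained. Start without riding hydrogens (MAKE HYDROGEN NO), which can raise Rfree slightly at this resolution. Try TLS by domain afterwards.
4. Rebuild in Coot or ISOLDE, concentrating on the CDRs and interface and relaxing reference restraints where density disagrees. Leave out waters.
5. Reserve three days for MolProbity and interface omit maps.

An Rfree around 0.30 is respectable, but treat side-chain contacts cautiously. If progress stalls, try LORESTR overnight, or phenix.refine with reference restraints and grouped Bs.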